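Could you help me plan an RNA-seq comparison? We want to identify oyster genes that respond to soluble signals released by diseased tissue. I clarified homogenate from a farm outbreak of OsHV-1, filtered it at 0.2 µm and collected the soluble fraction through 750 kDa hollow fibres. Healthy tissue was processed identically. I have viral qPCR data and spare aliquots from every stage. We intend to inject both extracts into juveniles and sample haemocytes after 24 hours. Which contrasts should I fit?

Your main contrast is diseased extract against healthy extract, but it only isolates soluble signals if neither transmits infection. Around 5% of OsHV-1 can cross 750 kDa fibres, and from outbreak tissue that may kill about as effectively as the whole inoculum. You could end up sequencing an ordinary antiviral response.

1. Reprocess both extracts at 500 kDa and restore their starting volumes with virus-free seawater.
2. Multiply each qPCR concentration by the injection volume to find the genomes delivered per oyster.
3. Before paying for libraries, follow survival in susceptible juveniles given each extract, the infected feed or seawater. Continue well beyond 24 hours, through the full course of disease. Check recipients for rising viral load, since survivors may be infected.
4. If infectivity remains, refilter or use 300 kDa and retest. The evidence for 500 kDa is slim, and tighter membranes may remove your signals, so measure protein recovery too.
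5. Once the extracts pass, fit your main contrast with replicate tanks as the experimental units, and compare each extract with seawater.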